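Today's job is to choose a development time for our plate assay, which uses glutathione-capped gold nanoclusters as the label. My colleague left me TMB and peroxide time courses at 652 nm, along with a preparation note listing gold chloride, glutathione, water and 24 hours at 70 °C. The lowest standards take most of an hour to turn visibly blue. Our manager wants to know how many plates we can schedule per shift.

I should fix the label before timing it. That note lists no base, so the clusters grew around pH 2 and probably have about a thirtieth of the activity available. I'll remake them, bringing the mixture to pH 10 with NaOH before it goes on the heat, and still develop at about pH 3. Sizing won't distinguish the batches, and the benefit isn't widely confirmed, so I'll check initial rates, minus blanks, at equal gold. Then I'll build the schedule from new plate time courses, expecting a smaller improvement in the full assay.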